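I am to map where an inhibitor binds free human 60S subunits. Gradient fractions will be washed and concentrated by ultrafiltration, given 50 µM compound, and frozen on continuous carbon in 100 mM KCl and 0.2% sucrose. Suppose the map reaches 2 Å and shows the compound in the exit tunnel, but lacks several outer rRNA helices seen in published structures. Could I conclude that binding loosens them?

Those particles would have had two treatments: gaining a ligand, and losing nearly all of a solute they were purified in. A solute included for separation may also be shielding a complex from the surfaces it meets, and when it goes, the exposed parts stand to suffer first.

Here the solute is sucrose, and the surfaces are probably the concentrator membrane or the air–water interface. At 0.2%, free 60S can lose peripheral order with no drug present, even on carbon and with a superb core. I could end up reporting handling damage as allostery.

So I need to test more sucrose before interpreting those helices. I'll concentrate to about 2 µM in 12% sucrose, then dilute tenfold just before plunging, leaving 1.2%. I'll freeze inhibitor and vehicle samples from that same stock, and compare all the maps at equal particle numbers, filtered to about 6 Å. If the helices return with the compound still bound, their absence points to the preparation. I would pursue a drug effect only if they are ordered in the vehicle sample and weak in its treated partner.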